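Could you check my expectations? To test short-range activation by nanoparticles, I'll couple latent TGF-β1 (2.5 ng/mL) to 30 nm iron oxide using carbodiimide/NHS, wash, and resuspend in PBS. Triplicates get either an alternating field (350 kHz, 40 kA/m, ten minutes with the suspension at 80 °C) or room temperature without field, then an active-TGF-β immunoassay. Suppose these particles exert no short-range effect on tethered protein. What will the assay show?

Follow one tethered complex through the experiment. During coupling and washing, the mature TGF-β1 dimer stays enclosed by its latency-associated peptide, held noncovalently and hidden from the assay antibody. In the room-temperature tube it mostly remains that way. In the field tube it spends ten minutes in liquid at 80 °C, which is itself a standard way to activate latent TGF-β1. The latency peptide unfolds, while the disulfide-stabilised growth factor largely survives. Cooling before the assay won't appreciably restore latency, because the peptide is denatured and reassociation is slow at this dilution.

Could the coupling prevent release? Carbodiimide may anchor or crosslink some mature dimers, lowering recovery, but much of the attachment should be through the exposed latency peptide. Even 10% release from a nominal 2.5 ng/mL would be readily detectable in a typical assay.

So expect much more active TGF-β in the field samples than in the controls, even with no short-range effect. Bulk heating alone will give you an apparent positive. To test local activation, hold the suspension at or below 37 °C during exposure and compare it with a no-field sample following the same temperature trace. Also include untethered latent protein mixed with quenched particles in the field, to show whether attachment matters.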